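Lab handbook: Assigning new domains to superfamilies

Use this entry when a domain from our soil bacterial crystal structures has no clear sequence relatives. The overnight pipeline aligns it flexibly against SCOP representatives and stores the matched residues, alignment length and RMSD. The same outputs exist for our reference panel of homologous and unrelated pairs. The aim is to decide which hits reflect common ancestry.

1. Export the N matched residue pairs, preferably before any final extension under a rigid distance cutoff, which shifts both length and RMSD.

2. Fetch their Cα positions from the original files, ignoring the fragment transformations. This matters most. Unrelated proteins share small structural pieces, so bending makes them resemble homologs, even with bends limited and penalized.

3. Center both sets and fit a single rotation R by the Kabsch algorithm. Leave outlier rejection off, because misplaced matches reveal different architectures.

4. Compute RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N) from the centered positions, then s = RMSD − mN, since a longer match at equal RMSD is stronger evidence. Low s favors homology.

5. Set m and the threshold on the panel to reject the most negatives at 90% sensitivity. Test on withheld superfamilies, reporting hard decoys separately because random pairs exaggerate performance.

6. Review hinged proteins and same-fold hits by hand. A hinge can penalize a true relative, and this score is not established for rejecting unrelated proteins that share a fold.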